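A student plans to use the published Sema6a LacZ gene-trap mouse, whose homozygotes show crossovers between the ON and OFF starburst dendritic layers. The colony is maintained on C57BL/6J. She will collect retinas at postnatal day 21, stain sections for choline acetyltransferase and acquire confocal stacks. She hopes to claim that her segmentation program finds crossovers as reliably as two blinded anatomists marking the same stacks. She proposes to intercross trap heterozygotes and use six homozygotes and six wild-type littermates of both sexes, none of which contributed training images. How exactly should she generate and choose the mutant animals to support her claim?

The claim compares a program with two anatomists on identical images, so the breeding mainly has to supply enough real crossovers. Could the trap be too leaky for that? Gene traps can leave some normal transcript, but this is the very allele whose homozygotes show the defect. Even if it were somewhat milder on her background, the program and the anatomists would face the same examples.

Age and staining seem unproblematic too. The two starburst bands are well separated by day 21, roughly ten microns or more apart, which is far above confocal resolution. Choline acetyltransferase labels both independently of the LacZ reporter. Parental or litter effects might alter severity, but she is not estimating a biological effect size, and littermates share those influences anyway.

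That leaves supply. A heterozygous intercross should give one quarter homozygotes and one quarter wild types, so 24 pups yield six of each only on average. About 40 pups, or six to seven litters, give her roughly a nine in ten chance of filling both groups, assuming Mendelian survival. Several stacks from each mutant should then provide many crossovers to score, although the independent sample remains six mutants, which limits how tightly she can claim equivalence.

I see no good reason to change the plan, and I'm fairly confident it will provide suitable material. She should intercross the heterozygotes, genotype with an assay that distinguishes one trap copy from two, and take the first six homozygotes and six wild-type littermates that give a reasonable balance of sexes across several litters. Choosing by genotype before viewing the retinas keeps subtle crossovers in the test alongside obvious ones. She can then go ahead and compare the program's agreement with each anatomist against their agreement with each other.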